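Whatever a reagent cannot reach goes uncounted. Chemists analyse cellulose by swelling it in acid and breaking it into sugars. An hour suits fine powders, but some coarse grades stay partly undissolved, probably because acid enters them slowly. Glucose reads low, so these need milling and longer swelling.

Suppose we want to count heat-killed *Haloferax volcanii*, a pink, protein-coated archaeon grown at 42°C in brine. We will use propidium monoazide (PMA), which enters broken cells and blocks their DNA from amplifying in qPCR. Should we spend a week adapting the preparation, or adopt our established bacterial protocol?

Again we would be borrowing a method proved on different material, and a covering could keep its reagent out. For acid, read PMA, and for dense powder, the protein coat, or S-layer. Dead cells that exclude dye would pass as survivors. Salt also weakens PMA, and we cannot mill our sample, since live membranes must survive.

Take the week. The related *Halobacterium salinarum* tolerates 2 M NaCl with 15% sucrose, where ten minutes in 5 mM EDTA loosens its S-layer without costing live signal. With a 580 bp target, PMA then delays killed cells by over ten cycles, against six without EDTA or three with 100 bp. *Haloferax* may differ, so start there, and require a shift near zero for live controls and at least ten for killed ones.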